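Phloroglucinol's job is to show where plants have laid down lignin. It does that by colouring mainly one of the polymer's residues. So a mutant's anthers can stay pale although fluorescence says that lignin is present, probably in a different composition. Test for one feature, and you see only the material that presents it.

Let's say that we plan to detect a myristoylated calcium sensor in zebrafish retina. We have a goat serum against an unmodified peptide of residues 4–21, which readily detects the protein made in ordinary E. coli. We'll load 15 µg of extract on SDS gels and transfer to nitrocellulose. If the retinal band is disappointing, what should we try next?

Here too, a narrow test meets a different version of its target, and poor recognition would look like scarcity. The retinal protein, carrying a lipid that the bacterial one lacks, could be our pale anther. Loading more might only bring up unmodified traces.

Myristate can nearly abolish blot detection by a peptide serum, even from outside the immunogen. That's known from one serum against another protein, so in fish it's a suspicion. Next, try an antibody to the C-terminus. Also blot equal amounts of standards made with and without N-myristoyltransferase, checked by mass. If the goat serum favours the unmodified one, measure the retinal protein with the C-terminal antibody.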